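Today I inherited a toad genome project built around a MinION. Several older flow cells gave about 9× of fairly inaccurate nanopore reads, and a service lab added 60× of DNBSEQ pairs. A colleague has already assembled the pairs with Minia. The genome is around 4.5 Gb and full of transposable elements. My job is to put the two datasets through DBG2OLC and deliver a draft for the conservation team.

Whichever machines made the reads, DBG2OLC still pairs up long reads by their shared contigs. A collapsed transposon will suggest false overlaps between nanopore reads too, so handing over the entire Minia file could cost me both length and contiguity.

I'll pull length and mean k-mer abundance from the headers and plot one against the other. The ridge of long contigs marks single-copy depth, probably well under the quoted 60×. My first cut will keep half to one and a half times that depth, dropping likely errors below and repeats above. Contigs under about 300 bp go too, as noisy reads will match few of their k-mers. The toad is outbred, so I'll also try a gentler lower cutoff.

I may be left with a small minority of contigs and only about three fifths of the bases. That is acceptable, because the nanopore reads can carry the rest in.

I can't assume a gain on these platforms. I'll run the full file with matching settings, use `LD 0` both times, and compare N50, assembly size, BUSCO and read pairing.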